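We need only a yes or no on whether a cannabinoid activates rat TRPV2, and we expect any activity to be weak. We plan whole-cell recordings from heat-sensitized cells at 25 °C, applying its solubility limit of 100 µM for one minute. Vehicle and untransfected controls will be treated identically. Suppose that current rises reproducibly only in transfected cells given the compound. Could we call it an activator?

Leak from heat-damaged seals would be most people's first thought, but it would also appear in your identically treated controls. I also notice the fixed cutoff, since stopping a gradual process early understates where it would end. That may well happen here, as sensitized rat TRPV2 can go on gaining cannabinoid current for minutes at 25 °C. It is why a concentration-response curve can require an agonist-free ramp to about 60 °C and then a steady 42 °C throughout the series.

Your question, though, does not depend on the final amplitude. A current that already exceeds the controls establishes activation, however much further it might have grown.

Run the experiment at 25 °C as planned, and compare the change from baseline among the groups. With the outcome you describe, you can conclude that the compound activates heat-sensitized rat TRPV2 at 100 µM.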